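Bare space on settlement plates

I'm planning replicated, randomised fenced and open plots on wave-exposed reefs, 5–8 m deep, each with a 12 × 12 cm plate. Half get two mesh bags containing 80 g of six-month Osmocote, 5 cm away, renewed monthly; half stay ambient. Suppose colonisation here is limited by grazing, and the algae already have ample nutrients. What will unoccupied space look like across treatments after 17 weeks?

If grazing limits colonisation, settlers will reach all your plates but mostly survive where grazers cannot get at them. Seventeen weeks is normally ample for films, filamentous algae and turf to cover much of a 12 × 12 cm plate. Fertiliser should add little, because algae with ample nutrients cannot use it to outgrow their losses.

I would consider whether the fences remove the grazing that matters. Open-topped fences can stop urchins and large snails while admitting fish and small crustaceans. Those would have to do most of the grazing to erase the contrast, whereas bottom-dwelling grazers are usually the ones that keep rock scraped bare. Partial access would more likely shrink the difference. Check for intruders and storm damage when you change the bags, and clear any fouling from the mesh.

The bags could also have an effect of their own, by sheltering the plate or releasing enough ammonium to harm settlers or deter grazers. That would require sustained high concentrations or substantial obstruction. Two small bags of slow-release pellets, 5 cm away on a wave-exposed reef, are unlikely to produce either, even if release is faster than the label suggests. The same flushing could weaken enrichment, which would not alter this prediction, although you would need water samples from beside the plates to interpret a null result as nutrient sufficiency.

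I would expect the most unoccupied space on open plates and much less on fenced plates, with enriched and ambient plates looking alike within each group. That means a clear grazer effect, little or no nutrient effect and no appreciable interaction. Open plates may carry some grazing-resistant crusts, so score those as occupied but separately from turf. The exact percentages will depend on season and grazer density.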